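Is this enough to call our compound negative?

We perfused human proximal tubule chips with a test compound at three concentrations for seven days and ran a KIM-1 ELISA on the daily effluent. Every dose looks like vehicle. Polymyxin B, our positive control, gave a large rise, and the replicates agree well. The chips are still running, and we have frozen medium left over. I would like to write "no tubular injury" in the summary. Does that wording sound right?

Your only evidence that the marker responds comes from a different compound. KIM-1 must be expressed and shed, and polymyxin B shows that this happens in polymyxin-type injury. With another chemical, release can stay flat at ten times a concentration that kills cells. Evidence for such misses is limited and their frequency unknown, so check your own chips.

Stain every dose and both controls. Perfuse 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes, then incubate for 10 minutes at 37 °C. Count at least three random regions per tubule and calculate percent viability as 100 × (nuclei − dead cells) / nuclei, with chips as replicates.

Then measure parent compound and metabolites in inlet medium, effluent and lysates by LC–MS/MS, since plastic may have taken up your dose.

Extra death means KIM-1 missed an injury. Unchanged viability with confirmed exposure supports "no detectable injury", preferably across several donors. For now, write "KIM-1 release did not increase at the nominal concentrations, and injury remains undetermined."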